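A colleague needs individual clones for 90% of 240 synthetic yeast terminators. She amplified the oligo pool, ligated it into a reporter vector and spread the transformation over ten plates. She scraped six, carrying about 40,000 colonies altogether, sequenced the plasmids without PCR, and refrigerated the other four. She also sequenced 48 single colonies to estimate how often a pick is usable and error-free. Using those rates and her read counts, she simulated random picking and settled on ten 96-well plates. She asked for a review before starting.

Her plan is sound. Picking simulations overpromise when their frequencies come from the amplified pool, because ligation, transformation and plating can then deplete designs without the forecast reflecting it. Her reads came from colonies of the very transformation she will pick from. No cloning step lies between the measurement and the picking, and 40,000 colonies far exceed her 960 picks. She can use the result as it stands and proceed as usual.

1. Keep all 240 terminators in the count table. Divide each count by the total to obtain its frequency, p, leaving any undetected design at zero.

2. Take the two rates from the 48 single colonies. The fraction giving a pure, readable clone is u, and the fraction of those with a perfect insert is q. A sample of this size is adequate for rough rates, while the scraped plates supply the information on coverage.

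3. Record the expected recovery for each batch. After N picks, it is the mean of 1 − (1 − u·p·q)^N across the designs. Her simulation already approximates this quantity, so she can simply read off its values at 192, 384, 576, 768 and 960 picks.

4. Pick well-separated colonies from the four refrigerated plates, filling two 96-well plates at a time, and sequence each clone.

5. After each batch, plot the number of distinct perfect terminators against the total colonies picked. Some scatter around the prediction is normal, and the forecast needs revising only if discoveries stay behind it.

6. Stop on reaching 216 designs, which is her 90% target, or earlier if finding another one costs more than remaking it. Any stragglers she later needs can be ordered as a small pool.

There is no reason to discount her estimate or request another pooled sequencing run. She can begin the first batch today.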